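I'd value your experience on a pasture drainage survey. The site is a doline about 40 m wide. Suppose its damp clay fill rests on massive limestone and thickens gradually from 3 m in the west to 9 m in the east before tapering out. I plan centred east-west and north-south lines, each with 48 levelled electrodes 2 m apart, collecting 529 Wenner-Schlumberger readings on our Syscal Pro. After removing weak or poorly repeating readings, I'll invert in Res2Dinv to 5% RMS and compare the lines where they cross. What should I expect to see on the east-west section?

Damp clay should be roughly tens of ohm-metres against a thousand or more for massive limestone, so the contrast is strong. Your 94 m line reaches roughly 15–18 m centrally, enough for the deepest fill. Could the array impose its own shape? That would matter for narrow fissures or steep walls, but Wenner-Schlumberger handles both lateral and vertical change reasonably well, and your fill varies gradually across twenty electrode spacings. The inversion will blur the contact while preserving the asymmetry.

Expect a conductive, lopsided bowl over resistive limestone, deepening from about 3 m in the west to roughly 9 m in the east, then pinching out at the eastern margin.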